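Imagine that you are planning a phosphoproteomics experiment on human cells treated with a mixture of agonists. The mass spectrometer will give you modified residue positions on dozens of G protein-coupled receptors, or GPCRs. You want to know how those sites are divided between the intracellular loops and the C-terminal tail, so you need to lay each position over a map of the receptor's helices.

Where do you get that map? Most of you would pick a benchmark leader. But good general predictors can be bad at one family. On at least one human GPCR set, run one way, OCTOPUS and MEMSAT-SVM return seven helices only about every second time. Lose the last helix and your phosphorylated tail may be drawn outside the cell.

So begin with curated annotation, such as Swiss-Prot, or a consensus tied to experimental evidence, such as CCTOP. Look over the assignments too, since seven is merely a plausible count.

Can I just name a good single program? I can't, because laboratories get different answers, sometimes in the opposite order. You have to try them yourself. Take about fifty complete receptors with trustworthy counts from across the big subfamilies. Put HMMTOP, TMHMM and another one or two through your own workflow. A program that gets about ninety percent right, and stumbles on no subfamily, can count helices in your unannotated receptors.

For our experiment, we'll map the sites onto Swiss-Prot features and let CCTOP cover whatever is missing.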